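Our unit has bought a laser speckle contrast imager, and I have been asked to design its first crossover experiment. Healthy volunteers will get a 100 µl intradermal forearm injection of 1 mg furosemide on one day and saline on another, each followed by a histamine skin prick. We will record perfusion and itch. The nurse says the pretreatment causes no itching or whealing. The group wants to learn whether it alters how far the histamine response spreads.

My first thought was to compare the two histamine days, but that assumes the pretreatment leaves perfusion alone. The nurse's observation cannot tell me that. Faint nociceptor activity or a direct action on vessels can raise blood flow unnoticed. On laser Doppler maps, this volume of saline gives about 3 cm² of flare, and 1 mg furosemide roughly doubles it, adding 3–4 cm². A speckle camera also follows perfusion, so I could mistake that addition for a stronger histamine response.

Above all, then, I need to see each injection without histamine.

1. I'll give everyone four conditions by injecting both arms at each visit and challenging only one.
2. I'll image about 25 cm² before injection and every minute for ten minutes, then continue through the challenge period with identical timing at unchallenged sites. Itch and wheal get their own records.
3. I'll set each site's cutoff at its pre-injection pixel mean plus two standard deviations. Connected pixels above it around the injection, times pixel area, give the flare.
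4. I'll follow drug alone minus saline alone within each person over time. If possible, I'll add 0.1 mg to see whether the excess depends on dose.
5. I'll calculate (drug with histamine − saline with histamine) − (drug alone − saline alone). A value near zero would give no evidence of sensitisation, though overlapping areas need not add neatly.

The evidence behind my expected sizes is thin, labs disagree, and our instrument is different. I'll pilot the injections first and use the spread of paired differences to choose the sample size.

Injection itself can briefly dull pain, so sensory ratings also need an injected control at the same delay. Finally, furosemide solution is alkaline, so extra flare would not prove that blocking the NKCC1 transporter caused it. A pH-matched vehicle would help test the formulation, and an anaesthetised site would help test whether nerves are involved.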